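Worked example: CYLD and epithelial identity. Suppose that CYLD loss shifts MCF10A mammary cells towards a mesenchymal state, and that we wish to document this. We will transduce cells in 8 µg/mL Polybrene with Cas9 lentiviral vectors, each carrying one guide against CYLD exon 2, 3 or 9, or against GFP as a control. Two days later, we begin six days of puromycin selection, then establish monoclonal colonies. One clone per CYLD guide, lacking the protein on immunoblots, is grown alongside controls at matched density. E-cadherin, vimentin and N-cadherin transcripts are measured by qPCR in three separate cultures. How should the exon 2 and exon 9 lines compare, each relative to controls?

Let's imagine that the blots and GFP controls look fine, yet we wrongly credit a marker shift to CYLD. Which step could have fooled us? The GFP guide accounts for Polybrene, transduction, Cas9 and puromycin, but it cannot reveal what else a CYLD guide cuts. An unintended cut could alter one line. However, the exon 2, 3 and 9 guides have different sequences, so each would need its own accident pushing cells in the same direction. That is unlikely.

Next we come to cloning. MCF10A cells are plastic, and individual clones can differ in vimentin and E-cadherin. Our three cultures of each clone won't expose that, because they share a founder. This could readily affect the size of a shift, but to produce the whole pattern we would need to have picked unusually mesenchymal founders three times independently. Matching density also removes a major cause of marker variation in these cells.

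Could the position of the cut separate the lines? An early lesion can sometimes be bypassed by a downstream start codon, and a later one by exon skipping. But we chose clones lacking the protein, so an escape product would have to be both invisible to the antibody and active enough to preserve function. Nothing here suggests that. CYLD's catalytic domain is also C-terminal, so a fragment ending around exon 9 would lack deubiquitinase activity.

We should therefore expect the exon 2 and exon 9 lines to behave alike, each showing lower E-cadherin and higher vimentin and N-cadherin transcripts than controls. Their fold changes may differ without implying anything specific to either exon. Agreement between them, supported by the exon 3 line, is good evidence that the shift follows from CYLD loss.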